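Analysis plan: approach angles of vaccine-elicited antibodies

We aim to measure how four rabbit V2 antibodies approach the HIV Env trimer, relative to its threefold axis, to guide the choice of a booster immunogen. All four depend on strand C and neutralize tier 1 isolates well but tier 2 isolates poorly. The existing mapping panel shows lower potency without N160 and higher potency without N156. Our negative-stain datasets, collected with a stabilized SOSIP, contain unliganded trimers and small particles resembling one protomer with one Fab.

Measuring these angles requires intact complexes. Docking protomers onto closed Env could mislead, because improved neutralization without N156 suggests binding to occluded-open trimers, whose protomers rotate outward while staying assembled.

1. We will fit Fab-protomer maps to both states, looking for clashes only in closed Env.
2. We will make an N156Q trimer to loosen the apex, retaining N160 and other stabilization.
3. We will test PGT145 binding before purification. If it is weak, we will use 2G12, provided it binds. Size exclusion will follow.
4. We will confirm intact trimers by EM, add Fab and measure angles from bound trimers.

Supporting evidence is limited, so failure will prompt trying another strain.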